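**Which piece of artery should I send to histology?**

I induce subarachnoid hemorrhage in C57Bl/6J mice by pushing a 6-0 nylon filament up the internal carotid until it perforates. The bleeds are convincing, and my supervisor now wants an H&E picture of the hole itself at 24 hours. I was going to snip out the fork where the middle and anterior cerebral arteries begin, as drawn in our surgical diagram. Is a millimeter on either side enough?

**Best answer:** That block would probably miss most tears. In C57Bl/6 mice, the internal carotid bends sharply just inside the skull, and the filament usually seems to exit there, short of your fork. Under direct vision, cut the artery flush with the carotid canal's inner opening. Keep everything from there to beyond the fork, including short lengths of both branches, because the site varies between animals. Section from the canal end. The evidence is limited, and strain or filament size probably matters, so first trace a filament left in place in a few freshly euthanized mice.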